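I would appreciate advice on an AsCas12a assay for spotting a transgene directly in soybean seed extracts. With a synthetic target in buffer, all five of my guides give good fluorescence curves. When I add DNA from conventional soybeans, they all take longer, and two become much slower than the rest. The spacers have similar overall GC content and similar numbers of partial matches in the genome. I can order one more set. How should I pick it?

Curves like yours arise when Cas12a pauses at unrelated sites that have both a PAM and a seed match. The delay reflects the time spent per site as well as the number of sites, so similar counts can conceal severalfold differences in slowdown.

For each new candidate, read the guide's first eight spacer bases beside the PAM and work out their purine, GC and uracil fractions. Look first for around five or more purines, then for low GC supplied mostly by adenine. Pass over pyrimidine-rich seeds, particularly uracil-heavy ones, which usually fare worst. Keep genomic counts as a secondary warning about abundant repeats.

Test the new set in triplicate with and without your working amount of soybean DNA. Subtract no-target signals and measure the time to half-plateau. Dividing the half-time with soybean DNA by the half-time without it gives the slowdown, but choose for speed using the soybean half-time itself.

Do not skip that test, because these tendencies have exceptions and have not been established for plant genomes or very scarce targets.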